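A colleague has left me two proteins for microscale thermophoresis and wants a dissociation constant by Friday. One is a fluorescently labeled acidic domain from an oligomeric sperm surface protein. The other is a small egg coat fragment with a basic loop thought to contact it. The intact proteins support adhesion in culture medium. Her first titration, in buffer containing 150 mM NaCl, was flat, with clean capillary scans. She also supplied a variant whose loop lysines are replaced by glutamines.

Ordinarily I would retry at 50 mM NaCl, but that could still screen a single charged contact and give me another flat line. Adhesion might depend on many contacts acting together. An isolated one may need about 5 mM and be much weaker by 10.

I'll therefore dialyze everything into 20 mM HEPES, 5 mM NaCl, pH 7.2, and add 0.05% Tween 20. The titrant matters especially, because a salty stock would add most salt exactly where I expect most binding. I'll make twofold dilutions against constant labeled domain and inspect for adsorption and aggregation. Aggregation would rule these conditions out.

If binding appears, I'll repeat at 10, 20, 50 and 150 mM, since there is little evidence that one threshold fits different pairs. Nearly salt-free proteins can also associate nonspecifically, so I'll test whether the glutamine variant binds more weakly and seek a defined complex by native mass spectrometry in 5 mM ammonium acetate. She will get any fitted constant with its buffer stated, and a note that its relevance to fertilization is untested.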